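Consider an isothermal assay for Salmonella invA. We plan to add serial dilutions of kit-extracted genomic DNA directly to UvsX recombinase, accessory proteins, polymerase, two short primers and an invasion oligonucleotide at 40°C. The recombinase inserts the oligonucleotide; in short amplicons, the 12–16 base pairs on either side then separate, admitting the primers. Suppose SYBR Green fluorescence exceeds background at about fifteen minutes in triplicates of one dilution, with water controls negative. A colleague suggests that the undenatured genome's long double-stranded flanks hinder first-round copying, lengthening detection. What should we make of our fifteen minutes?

The obvious reading is that fifteen minutes reflects how fast this chemistry amplifies that number of invA copies. The triplicates agree and the water controls stay negative, so, provided the product melts as expected, we have detected the target.

That reading assumes, however, that a genomic copy starts as readily as an amplicon. In an amplicon, invasion leaves only 12–16 base pairs on either side, each ending at a free end, and these can fall apart at 40°C. In the genome, the same bases continue into thousands of paired bases that hold them shut. The oligonucleotide can still invade, but the primer sites are not released in the same way. First copies must then depend on transient opening, or on molecules that happen to be nicked, broken or single-stranded nearby. Kit extraction typically leaves fragments tens of kilobases long, so few will end beside our target.

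Could a hindrance confined to the start matter? Once short products exist they amplify normally, but from a smaller or later beginning. If, for illustration, only one copy in a hundred starts promptly, we need about seven extra doublings. At a rough 30–60 seconds each, that costs three to seven minutes, a substantial part of fifteen. At the lowest dilutions, some reactions might never start. Our replicates all share this handicap, and water controls cannot reveal it.

We can measure the delay by running the same dilution untreated, heated to 95°C and snap-cooled before addition, and cut with restriction enzymes just outside the target, alongside a copy-matched short amplicon. Earlier signals from the treated DNA would show what the flanks cost us.

Our colleague is probably right, though the size of the effect awaits that comparison. Fifteen minutes stands as the detection time for undenatured DNA at this input, but it likely includes a start-up delay and understates how fast the assay can run on accessible template.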